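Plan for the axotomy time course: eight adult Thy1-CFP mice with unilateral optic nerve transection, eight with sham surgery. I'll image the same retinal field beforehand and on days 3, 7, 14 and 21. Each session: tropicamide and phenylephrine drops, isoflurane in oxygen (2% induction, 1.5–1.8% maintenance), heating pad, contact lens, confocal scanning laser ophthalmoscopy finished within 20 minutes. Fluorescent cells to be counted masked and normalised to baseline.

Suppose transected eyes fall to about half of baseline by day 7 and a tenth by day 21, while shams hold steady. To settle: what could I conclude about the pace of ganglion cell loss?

The obvious reading is that ganglion cells are lost quickly and then more slowly, with about half gone in the first week and most of the remainder over the next two. Steady shams show that repeated anaesthesia, bleaching and relocating the field are not eroding the counts.

What could undo this is that I am counting fluorescence. Thy1 expression falls after axonal injury, so a living cell could dim below threshold and be scored as lost. To change the broad conclusion, many cells would have to go dark and then stay alive for a week or more, making a slow degeneration look fast.

That would be a serious possibility after a mild or reversible insult, but this is complete transection in an adult. Death begins after roughly three days, is fastest towards the end of the first week, and removes the large majority of ganglion cells within two to three weeks. Counts of a half on day 7 and a tenth on day 21 leave little room for a large hidden population of survivors. Existing CFP also takes time to clear after transcription falls. Dimming could bring a cell's apparent loss forward by a few days, which matters most for the day 3 count, but my visits are three to seven days apart and I am not trying to time individual deaths. It would not turn this curve into a substantially slower one.

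The straightforward reading holds at the resolution of this design. Transection causes rapid, progressive ganglion cell loss, measured as CFP-positive cells in the imaged field, reaching about 50% at one week and 90% at three. That averages roughly seven percentage points of baseline per day in the first week and three per day thereafter.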